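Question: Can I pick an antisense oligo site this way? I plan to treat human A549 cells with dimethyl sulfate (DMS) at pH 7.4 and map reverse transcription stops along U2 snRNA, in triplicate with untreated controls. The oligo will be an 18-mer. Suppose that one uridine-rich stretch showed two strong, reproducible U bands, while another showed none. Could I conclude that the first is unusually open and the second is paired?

Best answer: You'd be ranking exposure on the assumption that all those residues are equally reactive to begin with. When chemically different units carry the same label, a brighter signal may reflect composition more than access.

U2 contains pseudouridines, which sequence as U and may react more readily with DMS. Your first stretch could stand out because it is modified, while ordinary uridines in the second would usually be silent even if unpaired. You could pass over the better target. Labs have had mixed results with this association, so verify it for your sites.

Rank the stretches on their A and C signals, and keep the U bands visible as possible pseudouridines. Compare them with the known U2 modification sites, then map with the carbodiimide CMCT on about 30 micrograms of RNA unexposed to DMS. Include the four-hour reversal at pH 10.4 and 37 °C, plus a no-CMCT control. If CMCT-dependent stops coincide with your bands, report probable accessible pseudouridines, without claiming that the whole stretch is unusually open.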